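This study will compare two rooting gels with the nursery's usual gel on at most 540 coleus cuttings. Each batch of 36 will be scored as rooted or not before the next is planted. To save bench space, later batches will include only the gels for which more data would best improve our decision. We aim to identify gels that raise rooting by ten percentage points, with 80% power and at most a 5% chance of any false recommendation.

**Model.** Each gel will have a Beta(1 + rooted, 1 + unrooted) posterior. P is the posterior probability of the likeliest set of winners. For each permitted set of continuing gels, gain is the updated P, averaged over beta-binomial predictions for the next batch, minus the current P. The set with the largest gain continues.

**Main risk.** This expected-loss dropping can inflate familywise error even if all 540 cuttings are used and the final rule is unchanged. A plausible but unconfirmed cause is that dropped gels carry their early luck into the verdict.

**Calibration.** We will first confirm that a single-stage design has enough power and spare type I error, revising size or margin otherwise. We will then simulate identical gels with dropping and the total fixed, adding 36 cuttings at a time to the first stage until error is at most 5%. We will then recheck power.

**Stopping.** Only after fixing the first stage will we choose the gain at or below which planting ends. We will adopt the largest cutoff satisfying both targets and validate it on new simulations.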